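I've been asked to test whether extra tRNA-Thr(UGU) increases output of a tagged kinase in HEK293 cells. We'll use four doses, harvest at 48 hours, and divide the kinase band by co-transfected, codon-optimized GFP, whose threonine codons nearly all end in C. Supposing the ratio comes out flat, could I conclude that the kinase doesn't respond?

Both halves of that ratio are made by the process I'm perturbing. Whenever a reference moves, its movement gets credited to the thing being measured, and matching changes disappear. Calcium imagers meet this with the dye Fura-2: its two signals can fade at different rates, so their ratio drifts while calcium holds still.

My reference is GFP. If it and the kinase both tripled, I'd get a flat line and dismiss a real effect.

And this tRNA does raise optimized GFP in HEK293 cells, despite the near absence of its matching codon, possibly because a modified wobble base also reads C-ending codons. A flat ratio would therefore show only that the two proteins behave alike. I'll divide each band by total protein and express it relative to the zero dose, reporting GFP as a second outcome. Since loading says nothing about delivery, I'll average independent transfections. I'll also titrate the tRNA against GFP without the kinase, to measure the reporter's own response.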